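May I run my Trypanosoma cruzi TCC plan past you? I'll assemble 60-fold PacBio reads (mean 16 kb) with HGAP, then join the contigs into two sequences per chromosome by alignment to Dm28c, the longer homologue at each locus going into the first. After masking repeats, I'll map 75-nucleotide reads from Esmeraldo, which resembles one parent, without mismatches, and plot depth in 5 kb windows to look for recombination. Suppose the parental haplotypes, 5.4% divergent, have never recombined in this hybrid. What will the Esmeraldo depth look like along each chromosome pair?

I start with what depth responds to, which is exact local identity to Esmeraldo. At 5.4% divergence, a 75-nucleotide read matches the other haplotype roughly 2% of the time, more in conserved stretches. Depth should therefore identify each contig's ancestry well.

What else could make it switch? The assembler could fuse haplotypes, but 16 kb reads span hundreds of distinguishing sites, so I would expect only occasional chimeras, mainly around repeats or nearly homozygous regions.

The joining rule matters much more. Length says little about parentage, and alignment to Dm28c supplies position without phase. Each new locus could put either parent's contig into the first sequence, so roughly half of the joins could swap ancestry.

With no recombination at all, I therefore expect alternating blocks of high and low depth along both sequences, largely in mirror image, with switches at contig joins. They will look like reciprocal crossovers. Collapsed regions may also show high depth without a partner.

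I would mark every join on the plot and count only switches inside contigs, confirmed by individual PacBio reads spanning informative sites on both sides. Regrouping contigs by Esmeraldo depth would give parental sets, but could not then demonstrate that recombination was absent across the joins.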